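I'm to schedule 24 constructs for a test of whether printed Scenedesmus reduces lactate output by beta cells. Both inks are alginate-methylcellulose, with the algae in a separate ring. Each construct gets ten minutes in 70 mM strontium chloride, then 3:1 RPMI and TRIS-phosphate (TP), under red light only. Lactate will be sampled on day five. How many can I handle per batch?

Continuous white light would kill the beta cells, but our lamps are red. Before timing anything, though, I notice that one partner goes from a chemical treatment directly into what is largely the other's medium. An acceptable recipe doesn't guarantee a survivable transition, and cells can look well long before they fail.

Scenedesmus moved from strontium into this blend can die over several days. By day five I might have replicates of dead algae, and decide that photosynthesis does nothing to lactate.

Five minutes in TP between the two prevents that death, though nobody knows why. Thirty seconds helps little, so I can't save time there. I'll make the TP with 0.75 g/L sodium nitrate instead of ammonium chloride, to spare the beta cells, and run six batches of four, starting constructs a minute apart. For each, strontium goes on at minute zero, TP replaces it and covers the whole construct at ten, and the blend follows at fifteen.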